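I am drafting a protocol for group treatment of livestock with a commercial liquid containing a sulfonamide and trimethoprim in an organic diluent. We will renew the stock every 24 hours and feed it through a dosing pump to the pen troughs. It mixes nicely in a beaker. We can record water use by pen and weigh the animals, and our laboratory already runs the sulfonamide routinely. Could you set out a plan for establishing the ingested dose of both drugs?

Two drugs that leave the bottle in a fixed ratio need not reach the trough in that ratio. Trimethoprim can arrive at around 5% of target while the sulfonamide is close to 100%, probably because it precipitates. This can happen with organic diluent and before any deposit shows. Your most important step is therefore to add a trimethoprim assay on trough water.

1. Work out each stock concentration as the trough target divided by the pump fraction. At 4%, that is 25 times the target. Treat published solubility only as a warning, since delivery can be below what a saturated stock would give.

2. Test the stock for the full 24 hours in the farm's water and at its temperatures.

3. During treatment, assay both drugs in the stock and several troughs, just before every renewal and about 1, 4, 8 and 12 hours after it.

4. Calculate recovery as measured concentration divided by target. Both drugs may be low while the lines fill, which can take 12 hours. If only one remains low, it is being lost selectively, and comparing stock with troughs will show where.

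5. Obtain each daily dose in mg/kg by summing trough concentration (mg/L) times intake (L/kg) across the intervals. List any unassayed drug as "not determined", with a footnote stating its nominal dose and that delivery may have been far lower.

6. Look for deposits daily. Afterwards, flush and continue sampling, because trimethoprim can linger for three days or more.

7. If recovery is poor, try a more dilute stock with a higher pump fraction, or another formulation, and repeat the assays.

8. Check plasma before attributing an effect to both drugs. In weaned lambs, little oral trimethoprim reaches the blood even with direct dosing.

The evidence covers very little equipment and only one product. Yours may lose less, so do not use 5% as a correction factor.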